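Comparing heart attack mortality between countries is meant to show where patients fare better. Yet hospital records pass through a billing filter. A country that bills emergency department deaths as outpatient visits drops them from its inpatient figures and looks safer. In general, a rule about what stays in the sample can decide the comparison.

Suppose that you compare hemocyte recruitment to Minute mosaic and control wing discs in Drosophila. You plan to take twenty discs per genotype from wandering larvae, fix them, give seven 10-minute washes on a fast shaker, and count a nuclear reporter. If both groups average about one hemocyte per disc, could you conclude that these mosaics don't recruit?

Look for a step that removes things before they are counted. If removal is tied to the property under study, the remainder can misrepresent it.

| Hospital comparison | Disc comparison |
|---|---|
| Billing rule | Washing |
| Omitted early deaths | Detached hemocytes |
| Falsely low mortality | Falsely low recruitment |

You could not draw that conclusion, because such shaking can strip both groups nearly bare.

The remedies differ, however. Missing deaths can be added back, whereas keeping every hemocyte leaves a large, variable load of casual passengers. Recruited cells probably adhere more tightly, so the greater loss from controls under mild washing is what exposes recruitment.

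Findings differ between laboratories, so test this yourself:

- Mount both groups and a known recruiting genotype after each of zero to five gentle 10-minute washes.
- Choose a point, often three or four, where controls are uniformly low and the known recruiter keeps cells.
- Repeat on fresh larvae with that protocol, reporting wash-resistant hemocytes per disc.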